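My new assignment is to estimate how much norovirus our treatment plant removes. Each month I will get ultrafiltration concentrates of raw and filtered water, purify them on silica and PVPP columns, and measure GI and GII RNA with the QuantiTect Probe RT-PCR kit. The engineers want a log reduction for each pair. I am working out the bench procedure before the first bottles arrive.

Log reduction is log10(raw concentration/filtered concentration), and about 3.3 cycles represents a factor of ten. If only the raw extract reads that late, I understate removal by a whole log.

My habit would be to trust the columns and add BSA. But 400 ng/µL BSA alone buys about one cycle at most. With this kit, T4 gene 32 protein (gp32) lowers norovirus Ct by several cycles in at least one raw water concentrate purified this way. Other labs have had mixed results, so I need a trial plate.

First, I will spike equal amounts of norovirus RNA into a troublesome purified extract and into clean water. I will run both in triplicate in our usual mix, with and without gp32 at 25 ng/µL, and include unspiked extract and no-template controls. Any BSA stays the same throughout. Non-acetylated BSA at 400 ng/µL is compatible, though the pair is not known to beat gp32 alone. I will not swap in GC-RICH solution or 1 M betaine, since they can lose positives.

Second, I will fix one mix for raw water, filtered water and standards. The protein might boost clean RNA too, and adding it only to samples could inflate their concentrations.

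Third, every extract gets a spiked-RNA control. Even with both proteins, virus seeded before extraction reads roughly 3 to 10 cycles late in many concentrates, treated ones among them, and that includes extraction loss. I cannot assume that the two sides of my ratio cancel. If the RNA spike trails clean water by more than about 2 cycles, I will try dilution or repurification and retest. If it is on time but seeded virus is late, I will examine the extraction.

I will adopt gp32 for the year if the trial shows restored detection or a drop in the extract's Ct larger than replicate scatter. Failing that, I will leave it out and dilute or repurify the lagging extracts.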